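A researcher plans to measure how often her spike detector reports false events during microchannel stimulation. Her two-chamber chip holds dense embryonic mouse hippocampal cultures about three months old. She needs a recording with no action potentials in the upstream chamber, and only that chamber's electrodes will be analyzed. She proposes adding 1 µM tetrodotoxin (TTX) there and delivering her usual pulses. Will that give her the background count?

An electrode's event count arises from every voltage deflection that crosses the detection threshold. After a pulse, these include synaptically driven spikes, S, intrinsically generated spikes, I, directly evoked spikes, D, and false events from noise or stimulus artifact, F. Assuming that events overlap rarely enough to add, the total is

N = S + I + D + F.

To measure F, she must remove all three biological terms. TTX does so by blocking the sodium channels that support action potentials, leaving N = F. The glutamate antagonists CPP and CNQX suppress S but spare intrinsic and directly evoked firing, so real spikes would inflate her background estimate.

Upstream TTX becomes a problem when the measurement is the downstream response to channel stimulation. Most of those responses disappear, probably because the drug reaches the stimulated axons, and the antagonists are then the better default. Here, however, only upstream electrodes enter the analysis, and stopping every action potential there is the purpose of the recording. Losing downstream responses costs her nothing.

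The steps follow from the equation:

1. Record the untreated upstream chamber during the usual stimulation, such as 200 biphasic pulses of ±800 mV, lasting 260 µs per phase and separated by 3 seconds.
2. Fix the filters, thresholds and counting window, for example 10–300 ms after each pulse, because F depends on all of them.
3. Add TTX upstream to a final concentration of 1 µM, and discard the first 20 minutes after handling.
4. Inspect the upstream traces to confirm that spontaneous spike waveforms have disappeared.
5. Deliver the identical pulses and count detections on each upstream electrode.
6. Divide each count by the number of pulses to obtain false events per pulse.

This gives the background for her own electrodes and detector settings. She should go ahead with TTX as proposed.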